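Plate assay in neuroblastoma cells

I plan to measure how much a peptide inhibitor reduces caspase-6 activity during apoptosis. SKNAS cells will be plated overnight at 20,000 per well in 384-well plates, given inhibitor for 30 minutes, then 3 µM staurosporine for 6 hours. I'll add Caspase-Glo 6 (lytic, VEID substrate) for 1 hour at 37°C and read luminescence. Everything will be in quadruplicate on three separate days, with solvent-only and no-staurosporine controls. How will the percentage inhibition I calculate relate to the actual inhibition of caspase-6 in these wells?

Let's begin with staurosporine. Besides activating caspase-6, it strongly activates caspases-3 and -7. Our VEID substrate is preferred by caspase-6, but those enzymes also cut it, and active caspase-3 is typically abundant enough to supply much of the light. The no-staurosporine wells cannot subtract this, because it appears only with apoptosis. If, for illustration, other caspases supplied 60% of the induced signal, perfect selective inhibition of caspase-6 would read as 40%. A peptide that also blocks caspase-3 would instead score for hitting the wrong enzyme.

Now we add the detection reagent, whose detergent removes the barrier between the enzymes and the medium. We have not washed, so inhibitor that never entered a cell now has an hour to act on released caspases. Peptides often cross membranes poorly, making this potentially the whole apparent effect. The usual twofold dilution will hardly prevent it if the inhibitor is well above its inhibitory concentration. Conversely, dilution and substrate competition can relieve reversible inhibition that existed inside cells.

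So our percentage will describe inhibition of total VEID cleavage in the lysate, with no dependable conversion to caspase-6 inhibition during apoptosis. A selective, permeant inhibitor will probably be underestimated, while a poorly permeant, broadly active peptide could be greatly overestimated. We should add inhibitor only at lysis in parallel wells to expose the latter effect, and measure cellular activity through caspase-6-specific lamin A/C cleavage in fixed cells, with caspase-6 knockdown to confirm specificity.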